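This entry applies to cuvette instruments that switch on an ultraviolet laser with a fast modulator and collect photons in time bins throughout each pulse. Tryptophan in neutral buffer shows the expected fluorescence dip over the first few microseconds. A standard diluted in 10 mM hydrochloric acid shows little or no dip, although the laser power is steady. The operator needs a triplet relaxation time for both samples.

Most people first adjust the modulator or average longer, but neither removes a signal coming from the sample. Unbuffered acidic tryptophan brightens over roughly 0.5–10 µs, probably through light-driven protonation changes, and this cancels the triplet dip. Prepare the standard again with 40 mM HEPES, titrated to the same pH with HCl. Although HEPES is far from its usual range, it appears to accelerate proton exchange enough to make the brightening negligible. Verify this on your instrument at maximum working power by increasing HEPES from 0 to 40 mM and checking that the traces converge.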